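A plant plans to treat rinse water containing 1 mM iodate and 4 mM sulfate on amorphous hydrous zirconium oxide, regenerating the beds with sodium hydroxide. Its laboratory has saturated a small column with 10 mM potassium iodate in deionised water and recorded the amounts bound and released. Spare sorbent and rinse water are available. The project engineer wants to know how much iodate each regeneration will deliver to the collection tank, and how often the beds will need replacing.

Both estimates depend on how much iodate stays behind after loading from the rinse water, which has not yet been measured.

Write the loading per gram as q = e + r, where e is released by alkali and r resists it. A bed of mass M delivers M(q − r) to the tank.

Borrowing r from the existing test assumes that resistant sites fill whatever the feed. Borrowing r/q assumes that they always take the same share. Neither holds, because the residue depends on loading conditions. Concentrated pure iodate leaves roughly a sixth of its load behind. More dilute, sulfate-bearing water loads much less, but usually leaves almost nothing, possibly because sulfate also occupies the resistant sites. Subtracting the old residue from this smaller load could predict an empty tank and a bed ruined in one cycle.

Obtain the terms as follows.

1. Feed rinse water at its working pH through fresh oxide of mass m until the effluent settles at the inlet iodate concentration C₀.
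2. Each fraction of volume ΔV and concentration C leaves (C₀ − C)ΔV on the bed, so q = Σ(C₀ − C)ΔV/m. Include negative terms, which represent iodate displaced by sulfate.
3. Rinse briefly and strip with 0.1 M NaOH until release is negligible. The amount collected divided by m is e, and recovery is e/q. Check any deficit by measuring iodine on the solid.
4. Rinse and pass 0.1 M HCl until outlet and inlet pH agree. Without this step, expect to lose most of the next uptake.
5. Run several cycles, listing the first separately because its recovery may be lower.

Estimate routine delivery as Me from the later cycles. Provisionally, expect a few tenths of a millimole per gram, nearly all recoverable. Base replacement on any measured decline in capacity, bearing in mind that a few small-column cycles cannot establish a plant bed's lifetime.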